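Can turning something up give you less? In a mill that shatters frozen root with a magnetic striker, the fastest setting can grind less finely than a moderate one. The striker possibly gets pulled back before it lands a full blow.

Likewise, actin filaments gliding over a lawn of motor proteins can assemble into spinning rings, but packing in more filaments yields fewer rings. Crowding probably traps them in straight lanes. Different physics gives both processes a peak at an intermediate setting.

Exercise.

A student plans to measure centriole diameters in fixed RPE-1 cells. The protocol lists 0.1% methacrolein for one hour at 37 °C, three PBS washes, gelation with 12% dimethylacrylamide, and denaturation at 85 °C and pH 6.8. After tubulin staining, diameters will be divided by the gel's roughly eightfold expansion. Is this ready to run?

Solution. Look for an input set high without a gentler comparison, since it may already be on the downward slope. The hour of anchoring matches the fast striker and the crowded surface. What suffers is centriole expansion, probably from overfixation. Because the gel still swells, the calculated diameters will be too low.

The anchoring must be shortened first. Its optimum is about 7–10 minutes, and an hour probably costs something between the 15% of diameter lost at 20 minutes and the third lost at three hours. Write "eight minutes, then wash immediately", and resist going much shorter, which also reduces diameter. Confirm with about 20 end-on centrioles and an independent native diameter that local and gel expansion agree.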